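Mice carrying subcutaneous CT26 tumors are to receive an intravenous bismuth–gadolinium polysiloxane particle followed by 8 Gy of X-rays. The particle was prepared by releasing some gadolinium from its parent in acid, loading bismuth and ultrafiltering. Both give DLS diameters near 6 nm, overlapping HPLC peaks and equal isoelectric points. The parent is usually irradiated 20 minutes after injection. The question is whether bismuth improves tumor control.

Begin with what the beam encounters. Blood concentration roughly follows C = C₀exp(−CL·τ/V), with clearance CL, delay τ and distribution volume V. Reaching a fraction f takes τ = (V/CL)ln(1/f), so fivefold slower clearance requires a fivefold longer wait.

Near 6–8 nm, renal clearance depends steeply on size. Yet DLS weights diameter to the sixth power and can conceal a 1–2 nm shift from losing small particles. None of the matching assays therefore fixes τ.

Slower diffusion broadens a band in capillary flow: σ² = r²t/(24D), for temporal variance σ², radius r and mean elution time t. Record both Taylor dispersion profiles by ICP-MS, separate fragments by Gaussian fitting, and solve for D. Thermal energy kT and viscosity η then give diameter kT/(3πηD).

This argument remains hypothetical, so determine τ directly. At treatment dose, sample three mice per particle at 20 minutes and 1, 4, 24 and 168 hours. Quantify both metals in tumor, blood, kidney, liver, spleen and flank tissue. Choose τ where blood and flank levels are low and tumor retention persists. Unequal delays require additional equal-delay groups to isolate bismuth's contribution.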